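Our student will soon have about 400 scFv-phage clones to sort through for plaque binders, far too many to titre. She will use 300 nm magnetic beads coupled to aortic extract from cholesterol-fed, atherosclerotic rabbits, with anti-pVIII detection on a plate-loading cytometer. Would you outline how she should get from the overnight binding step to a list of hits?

Most people would begin by spinning the beads down to get rid of unbound phage. On these beads, that spin makes background higher and less consistent between 10^9 and 10^10 pfu/mL, and adding washes doesn't appear to rescue it. The particles themselves supply the signal, so her list could fill with good producers.

She should instead leave the overnight mixture as it is and add mouse anti-pVIII to 1 µg/mL. Background then stays low and stable over the hundredfold span from 10^8 to 10^10 pfu/mL. After one hour at room temperature, she can spin at 8,000 × g for ten minutes, give one PBS wash, and stain with Alexa 488 anti-mouse at 3.75 µg/mL.

Have her record 10,000 events per well, including control phage without scFv at 10^8, 10^9 and 10^10 pfu/mL. A hit is a clone whose geometric mean reaches twice the control average. Expect only a little over half of the hits to stain tissue, so she should titre and sequence them, then test each on sections.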